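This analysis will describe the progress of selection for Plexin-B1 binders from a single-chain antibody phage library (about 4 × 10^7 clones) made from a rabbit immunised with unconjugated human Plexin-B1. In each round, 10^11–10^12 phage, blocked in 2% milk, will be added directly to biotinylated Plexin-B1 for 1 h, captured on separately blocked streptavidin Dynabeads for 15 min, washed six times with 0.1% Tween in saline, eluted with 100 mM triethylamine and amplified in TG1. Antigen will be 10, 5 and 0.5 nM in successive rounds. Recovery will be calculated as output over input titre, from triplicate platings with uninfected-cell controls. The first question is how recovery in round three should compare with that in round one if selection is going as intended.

Each round retains phage that bind antigen, together with a small background that survives washing, and amplification makes the retained clones a larger share of the next input. In round one, an input of 10^11–10^12 contains thousands of copies of an average clone, but most clones do not bind Plexin-B1, so recovery will be low. By round three, binders should make up much of the input. Lowering antigen twentyfold will reduce the capture of weaker binders and favour tighter ones, but this is normally outweighed by the rise in binder frequency.

Phage that bind streptavidin or the beads could also be amplified, since there is no depletion step. To account for the rise, they would have to outcompete the Plexin-B1 clones. That is unlikely here, because the rabbit was immunised with unconjugated Plexin-B1, so the library contains expanded, affinity-matured antibodies to the target and has had no such priming against streptavidin or biotin. Separate blocking, brief capture and detergent washes further limit sticking.

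Recovery in round three should therefore be clearly higher than in round one, as a rough expectation by tenfold to a thousandfold. The increase may flatten between rounds two and three as antigen falls to 0.5 nM. A rise well beyond the scatter of the triplicates, with clean uninfected-cell plates, will be read as enrichment proceeding as intended, and individual round-three clones will then be picked for binding assays and sequencing.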